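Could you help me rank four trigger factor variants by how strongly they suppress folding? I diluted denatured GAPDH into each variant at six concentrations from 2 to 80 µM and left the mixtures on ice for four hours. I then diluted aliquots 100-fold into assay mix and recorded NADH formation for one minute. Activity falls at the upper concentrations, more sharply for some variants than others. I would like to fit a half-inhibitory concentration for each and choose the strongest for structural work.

Remeasure the yields before fitting, because your ranking may mostly reflect delayed assembly. Bound GAPDH subunits can be nearly native, and chaperone carried into the assay keeps recapturing them before they form active tetramers. The resulting lag grows with chaperone concentration, so a one-minute slope can make a tight binder look like a folding inhibitor.

Pilot each variant at 80 µM, reading immediately and then every 15 seconds. Try 30 to 60 minutes, and extend this if the slope is still rising. Then repeat the series with identical enzyme amounts and dilutions, and enough substrate to outlast the lag.

Fit each trace's steepest sustained linear segment, including that of an equal amount of native enzyme. Percent yield is 100 × (sample slope − blank slope)/(native slope − blank slope). Treat traces limited by substrate depletion or product buildup as lower bounds.

Fit half-inhibitory concentrations only where a clear decline remains. One may remain, since delayed assembly is not known to explain the whole effect. Compare lags separately, using the time where each fitted line crosses the starting absorbance.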